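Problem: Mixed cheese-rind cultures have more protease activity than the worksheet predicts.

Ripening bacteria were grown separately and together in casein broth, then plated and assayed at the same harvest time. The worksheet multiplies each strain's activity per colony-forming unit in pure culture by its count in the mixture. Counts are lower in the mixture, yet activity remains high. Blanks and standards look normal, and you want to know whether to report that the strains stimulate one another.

Measure each strain's activity alone across final densities spanning its pure and mixed counts, with casein and harvest time unchanged. Secreted activity can plateau, so a strain may lose most of its population and supply nearly as much enzyme. The worksheet would misread that as stimulation.

Use rates, and check that they add in combined supernatants after correcting for dilution. Stop if the proteases digest one another or act synergistically, because summing is then invalid.

Fit V(n) = un/(K + n), where u is the plateau and K the half-saturation density. Fit a proportional line too, since saturation cannot be assumed for rind bacteria. If the curve holds, the worksheet gives (K + mixed count)/(K + pure count) times the proper contribution.

Add the curves at mixed counts to obtain P and at pure counts to obtain S. Check S against the plain sum of measured monocultures, and keep that benchmark, which is enough if every strain stays on its plateau. Report P − S as the population effect and observed activity minus P as apparent secretion change. Consider stimulation only if that remainder exceeds fitting and counting uncertainty.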